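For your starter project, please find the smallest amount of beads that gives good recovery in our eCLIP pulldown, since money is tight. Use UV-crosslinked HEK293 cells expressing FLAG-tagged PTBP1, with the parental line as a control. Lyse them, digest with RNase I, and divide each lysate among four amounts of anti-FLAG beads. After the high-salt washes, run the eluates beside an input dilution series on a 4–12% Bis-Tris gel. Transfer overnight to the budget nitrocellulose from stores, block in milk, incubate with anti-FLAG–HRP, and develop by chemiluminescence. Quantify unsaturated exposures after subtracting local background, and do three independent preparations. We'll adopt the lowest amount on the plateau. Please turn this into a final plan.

The beads bring antibody into the experiment as well as capturing PTBP1, and a denaturing elution will release some of it. Heavy chain runs near 50 kDa, close to tagged PTBP1 at roughly 58 kDa, and would increase with bead amount. That could spoil a titration detected with an anti-mouse secondary. However, I am using directly conjugated anti-FLAG–HRP, which should not recognize it, and the parental samples at each bead amount would expose any such background.

UV crosslinking attaches RNA that can smear the protein upwards, but only a small fraction is usually crosslinked, and RNase I trims that RNA. Since I digest before dividing the lysate, all four amounts receive the same material. The blot will mostly report uncrosslinked protein, which seems a reasonable proxy because both forms are captured through the same tag. High salt may strip some bound protein, but those washes belong to the real protocol, so their losses should count.

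A false plateau would be the costly mistake, because it would make too few beads look sufficient. Cheap nitrocellulose could have limited capacity, and strong HRP bands can exhaust their substrate even when the camera is unsaturated. The input dilution series on the same membrane shows where the response stays proportional, so I can tell whether the eluates fall within that range. Overnight transfer is unlikely to drive much of a protein this size through the membrane, and proportional losses would affect the standards too. Milk's biotin and phosphoproteins don't matter with this detection, and any slight dampening of the FLAG signal would be shared across lanes.

I see no failure likely enough to justify extra material. I'll run the three independent preparations as written, read recovery against the input series, and adopt the lowest bead amount that sits on the plateau in all three.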